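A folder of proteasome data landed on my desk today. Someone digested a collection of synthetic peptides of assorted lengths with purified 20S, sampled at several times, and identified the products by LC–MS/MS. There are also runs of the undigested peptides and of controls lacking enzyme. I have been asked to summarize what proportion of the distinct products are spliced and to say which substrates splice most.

I must split the products by whether they keep an original substrate end before comparing anything. Any product with the first or last residue, in either splice partner, goes in the terminal group. The rest are internal, and I'll flag doubtful mappings.

I expect about half of the terminal group to be spliced and only an eighth or so of the internal group. Every substrate has two ends, so longer ones should score lower overall, however many pairings they allow. A simple league table might just sort them by shortness.

For each, I'll write the share as wT + (1 − w)I, with w the terminal fraction and T and I the groups' spliced fractions. The explanation isn't proven, so I'll see whether w alone falls with length, bootstrapping by substrate.

The lists going into that calculation need cleaning too. I'll take an early time point and subtract the controls, but that won't catch deletion impurities that the enzyme cuts into splice lookalikes. I'll find faulty precursors in the undigested runs, drop products sharing their junctions, and request an independent synthesis for anything we highlight.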